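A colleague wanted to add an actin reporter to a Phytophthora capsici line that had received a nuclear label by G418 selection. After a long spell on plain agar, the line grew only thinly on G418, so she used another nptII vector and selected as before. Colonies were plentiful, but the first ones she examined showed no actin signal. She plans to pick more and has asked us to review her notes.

That thin growth suggests incompletely silenced nptII, so many colonies may be untransformed. She should subculture several lines without drug and choose one with no growth on G418 and no nptII transcript by RT-PCR, using actin and resistant-line controls. Its no-plasmid protoplasts must regenerate well without G418 and give no colonies with it. She can then repeat the transformation, because fresh nptII can confer resistance even while the silent DNA remains. Support comes from limited work in P. sojae, so these checks are essential here. Persistent background calls for another marker.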